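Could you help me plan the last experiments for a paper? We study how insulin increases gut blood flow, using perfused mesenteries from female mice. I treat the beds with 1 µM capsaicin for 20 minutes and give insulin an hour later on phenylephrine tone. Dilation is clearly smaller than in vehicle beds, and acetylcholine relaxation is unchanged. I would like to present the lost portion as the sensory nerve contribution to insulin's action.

Presenting it that way could credit nerves with dilation that belongs to endothelial nitric oxide (NO), which insulin is known to stimulate. In rat mesentery, CGRP released by capsaicin shuts down nearly all acetylcholine-evoked NO within your waiting period, yet replacement prostanoids keep relaxation intact. That evidence comes from males in one laboratory, so check it in your mice and pilot these rat doses. Run timed vehicle controls throughout.

Put your first animals into an NO-only assay. Use spare beds, as high potassium activates nerves. After 15 minutes of 10 µM indomethacin, which stays in, constrict with 70 mM KCl swapped for equimolar sodium. Apply 100 nM acetylcholine for one minute. Compare responses before capsaicin and an hour afterward. You need indomethacin as well as potassium, or prostanoids will disguise any loss.

Follow with 300 nM SNAP for two minutes. An intact response to this donor beside a poor acetylcholine response means capsaicin impaired the endothelium. Those beds belong in your results.

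Next, give insulin to phenylephrine-constricted beds with or without at least 45 minutes of 100 µM nitro-L-arginine. Add indomethacin to both arms, since blocking NO synthase for over an hour also draws in prostanoids. Under the two inhibitors, equalize tone and calculate vehicle minus capsaicin percentage relaxation. Whatever difference persists argues for nerves. If none does, you may have been measuring NO loss, though nerves could work in series with NO.

Then leave capsaicin pretreatment out and challenge insulin with 300 nM CGRP(8–37). Alternatively, paint the superior mesenteric artery with 10% phenol and test after seven days against shams, confirming absent capsaicin dilation and preserved CGRP dilation. Sympathetic fibres will also suffer.

You could also protect NO by giving CGRP(8–37) from 15 minutes before and throughout capsaicin, provided you verify desensitization and antagonist washout. Without these controls, say "capsaicin-sensitive" and name both candidate mediators.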